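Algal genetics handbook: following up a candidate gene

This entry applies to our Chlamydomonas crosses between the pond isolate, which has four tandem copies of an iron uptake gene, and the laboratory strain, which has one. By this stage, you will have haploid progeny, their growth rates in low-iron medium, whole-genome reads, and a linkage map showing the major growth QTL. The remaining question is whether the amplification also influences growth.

1. Determine copy number for every phenotyped clone, preferably from the assayed culture. Use mean deduplicated repeat depth divided by single-copy flank depth. Arrays can contract or expand between unchanged markers, so the map alone can miss their effect.

2. Graph the counts by parental haplotype. The closer the two class means are, the less power the scan had.

3. Cross-tabulate counts with the major QTL allele, and phenotype every available combination. Poorly filled cells limit what you can conclude.

4. Regress growth on copies, QTL allele and their product. Give each background its own slope and confidence interval, because only one may respond. Also fit copies as categories, since the benefit may plateau.

5. Rerun the model using only pond-haplotype progeny. They share the linked variants, which helps isolate dosage.

6. Verify with otherwise identical clones in the responsive background, recounting copies as you go. Include a single-copy clone, because two amplified clones may both lie on the plateau.

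Record dosage as unimportant only when these tests rule out a meaningful effect.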